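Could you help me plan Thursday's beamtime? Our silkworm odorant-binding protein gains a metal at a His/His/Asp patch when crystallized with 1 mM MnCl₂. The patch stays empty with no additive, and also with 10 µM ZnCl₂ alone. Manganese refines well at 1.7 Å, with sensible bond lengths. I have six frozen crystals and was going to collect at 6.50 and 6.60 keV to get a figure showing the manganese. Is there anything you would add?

Above all, add 9.60 and 9.70 keV on the same crystal, at low dose. Contaminating zinc can occupy a site that appears only with MnCl₂, even when dilute zinc alone leaves it empty. Refinement can hide that mixture, and your planned pair would still look convincing.

Start with emission spectra at about 12 keV from crystals with and without MnCl₂. Scan and bracket the edges of Mn, Zn and any other metal you see.

Make the anomalous maps with shared phases and resolution. For each, calculate A = f″(S) × site peak / mean ordered-sulfur peak, taking f″(S) as 0.8 near the Mn edge and 0.4 near the Zn edge. Divide the rise in A across each edge by 3.4 to get that metal's rough occupancy.

If both rise, your figure should show a mixed site. Label it manganese only if good data show no competitor's jump, and call it provisional if those data are poor. There is little evidence on how common this is, so let your own crystal decide.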